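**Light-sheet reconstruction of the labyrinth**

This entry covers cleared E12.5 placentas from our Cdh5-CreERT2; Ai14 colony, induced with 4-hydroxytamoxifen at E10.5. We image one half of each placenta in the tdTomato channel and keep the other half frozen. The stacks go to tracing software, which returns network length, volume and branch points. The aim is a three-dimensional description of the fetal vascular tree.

The only channel being traced outlines both circulations. Sinusoidal trophoblast giant cells and syncytiotrophoblast I put tdTomato around maternal blood, while fetal endothelium and approximately 70% of hematopoietic progenitors supply it on the fetal side. The unlabeled syncytiotrophoblast II between them is too thin for routine light-sheet imaging to resolve reliably.

1. Section the frozen half and image tdTomato, MCT1 and MCT4 confocally. Expect label in the MCT1 layer and none in the MCT4 layer, which is why MCT4 cannot serve as the sole check.
2. Stain neighboring sections for Endomucin to establish which lumens are fetal.
3. Add far-red Endomucin staining before clearing future samples, and verify penetration, because unstained vessels will drop out of the reconstruction.
4. Trace the Endomucin channel, since tracing tdTomato can join maternal sinusoids to the fetal tree.
5. Do not rescale old results, because the size of the overestimate has not been established.
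6. Repeat step 1 for any new dose, age, reporter or driver line, as support for this pattern is still sparse.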